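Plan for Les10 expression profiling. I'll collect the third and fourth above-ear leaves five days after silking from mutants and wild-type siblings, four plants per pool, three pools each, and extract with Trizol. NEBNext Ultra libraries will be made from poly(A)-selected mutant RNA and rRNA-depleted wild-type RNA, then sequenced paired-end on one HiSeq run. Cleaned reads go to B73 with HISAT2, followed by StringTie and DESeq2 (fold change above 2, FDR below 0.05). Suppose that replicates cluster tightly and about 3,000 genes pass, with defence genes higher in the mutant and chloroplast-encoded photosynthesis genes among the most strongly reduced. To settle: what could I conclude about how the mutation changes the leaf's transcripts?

The comparison changes two things together: every mutant library is poly(A)-selected, and every wild-type library is rRNA-depleted. These methods sample different RNA populations. Chloroplast messages generally lack stable poly(A) tails, since polyadenylation there marks RNA for degradation. They are abundant in depleted leaf libraries but largely lost on oligo(dT) selection. That alone could lower their counts by tenfold or more, far beyond the twofold threshold, even in identical leaves.

The effect extends to nuclear genes. The methods differ in recovery of unspliced RNA, noncoding RNA and long or partly degraded messages, which can plausibly push hundreds to thousands of genes past the cutoff. DESeq2 normalisation corrects overall scale but cannot remove these gene-specific biases, and a preparation term cannot be fitted because it coincides exactly with genotype. Tight clustering and a shared sequencing run offer no protection, since the bias is reproducible and arises before sequencing.

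Higher defence expression is plausible in a lesion-mimic mutant, and very large inductions may well be real. However, these data cannot establish which changes, or how much of each, belong to the mutation.

No reliable account of the mutation's effect therefore follows from the 3,000 genes, and the apparent chloroplast repression is most likely dominated by library preparation. All six libraries should be made by one method, using rRNA depletion that covers plastid rRNA if chloroplast transcripts matter. If sequencing is already done, one group can be remade from retained RNA, with key genes checked by random-primed RT-qPCR.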